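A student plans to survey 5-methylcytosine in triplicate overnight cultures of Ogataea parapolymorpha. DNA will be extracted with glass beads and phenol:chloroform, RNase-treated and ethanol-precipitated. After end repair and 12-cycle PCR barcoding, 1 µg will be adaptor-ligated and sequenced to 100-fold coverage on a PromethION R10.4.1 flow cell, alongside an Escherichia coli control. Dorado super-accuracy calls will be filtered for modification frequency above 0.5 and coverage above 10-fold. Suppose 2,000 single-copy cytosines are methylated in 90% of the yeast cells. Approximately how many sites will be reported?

My first thought is whether the 0.5 frequency cutoff could hide real methylation. At a site methylated in 90% of molecules, the caller would have to miss about 45% of the modified bases to fall below it. That is unlikely at most sites with R10.4.1 and roughly 50 reads per strand, so native DNA should reveal most of the 2,000.

But are the molecules entering the pores native? The barcoding uses 12 PCR cycles, and the polymerase builds every new strand from ordinary dCTP. Only the original strands retain their methyl groups. With perfect doubling, they make up one strand in 4,096, giving a modification frequency of about 0.02%. Even if amplification were only tenfold, I would expect at most 9%, far below the cutoff. Extra coverage would just measure that diluted value more precisely.

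Would the E. coli control warn the student? A Dcm-positive strain taken through the same PCR would lose its CCWGG methylation signal and expose the problem. If prepared without PCR, it would look fine and give false reassurance.

I therefore expect approximately zero sites to be reported, apart from any stray miscalls, although the yeast really is methylated. The student should use PCR-free native barcoding for both yeast and E. coli, with a 5-methylcytosine model covering all sequence contexts, and keep an amplified aliquot as the unmethylated control. That should recover close to 2,000 sites.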